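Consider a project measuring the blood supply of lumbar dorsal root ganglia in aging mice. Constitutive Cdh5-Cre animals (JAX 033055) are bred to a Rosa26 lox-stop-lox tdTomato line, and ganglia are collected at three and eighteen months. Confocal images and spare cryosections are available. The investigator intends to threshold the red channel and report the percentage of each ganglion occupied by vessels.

Red area will overestimate vascular area, because this driver also recombines in nearly all lumbar dorsal root and nodose ganglion neurons. The probable cause is brief Cdh5 promoter activity in their embryonic precursors. Excision is permanent, so adult neurons can fluoresce without expressing Cdh5. An apparent loss of vessels with age could therefore reflect a change in neurons.

Treat the neurons as labeled until you have checked:

1. Stain ganglia from several untreated adults for NeuN and the endothelial marker CD31.
2. Confirm that vessels fluoresce, and set background using reporter-negative littermates.
3. Divide the number of tdTomato-positive neurons by the total number of NeuN-positive cells.
4. Measure vascular area from CD31-positive tubes. Simply erasing round cell bodies is insufficient, since axons probably fluoresce too.

Sympathetic stellate neurons are spared and cannot substitute for this check. For genetic labeling that spares dorsal root ganglion neurons, consider Tie2-Cre (JAX 008863), which also marks blood lineages. The evidence covers one Cdh5-Cre strain and one Rosa26 allele, so extension to tdTomato is likely but needs your own count.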